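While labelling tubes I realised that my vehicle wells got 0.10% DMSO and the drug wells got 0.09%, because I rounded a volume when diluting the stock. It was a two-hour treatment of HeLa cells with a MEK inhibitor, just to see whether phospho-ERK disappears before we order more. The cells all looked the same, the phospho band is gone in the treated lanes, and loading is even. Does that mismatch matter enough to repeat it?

No, there is no need to repeat it. A difference of 0.01 percentage points of DMSO is negligible for HeLa cells over two hours, and it would not make phospho-ERK disappear. The vehicle wells also had slightly more DMSO and kept their signal, so the solvent cannot explain the loss.

If the rounding also meant that you added less stock, the inhibitor was about 10% below the intended concentration and still worked. Note the actual volumes in your notebook and go ahead with the order.

Next time, making a 1,000-fold working stock in DMSO will let you add the same volume to drug and vehicle medium, such as 2 µL per 2 mL, with nothing to round.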